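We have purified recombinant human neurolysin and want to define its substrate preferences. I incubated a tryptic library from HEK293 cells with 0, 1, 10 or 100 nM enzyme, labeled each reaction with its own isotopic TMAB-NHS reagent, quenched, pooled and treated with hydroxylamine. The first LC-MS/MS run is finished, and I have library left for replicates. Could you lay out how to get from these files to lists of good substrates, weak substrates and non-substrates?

Exclude every peptide containing Cys, Tyr or His from quantification, including its unmodified form. Impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, and your four reagents may do so unequally. Simply reading lost intensity as cleavage would credit that chemistry to neurolysin. Your hydroxylamine step removes tag esters from Tyr but leaves iodine in place.

Work through the files in this order.

1. Search with TMAB on N-termini and Lys, and permit nontryptic C-termini so that products are found. Set variable Met oxidation, Tyr and His monoiodination (+125.897 Da) and diiodination (+251.793 Da), and Cys cyanylation (+24.995 Da).
2. Accept identifications whose tag count equals the number of free amines, whose charge suits the sequence, and whose major fragments are mostly b or y ions.
3. Apply the exclusion by sequence to apparent substrates, products and non-substrates alike. Deleting only modified matches leaves the depleted parent peaks in your table, and side products are not always detected. Expect to give up about half the library.
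4. Calculate cleavage for the remainder as 1 − enzyme intensity / control intensity. At 100 nM, use at least 60% for good substrates and 20–60% for weak ones, provided the lower doses support the trend. Peptides that stay near the control are non-substrates. List rising peptides separately as candidate products.
5. Give each dose a different tag in the next replicate. True cleavage will track neurolysin concentration, whereas an artifact will move with the reagent.

It has not been shown that all batches cause this problem, so use some spare library to label identical untreated aliquots with all four tags. Compare the ratio scatter of excluded and retained peptides, and loosen the exclusion only if channels are equal and side products negligible.

Report Cys, Tyr and His preferences as untested. Synthetic substrates or a label-free assay can fill that gap.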